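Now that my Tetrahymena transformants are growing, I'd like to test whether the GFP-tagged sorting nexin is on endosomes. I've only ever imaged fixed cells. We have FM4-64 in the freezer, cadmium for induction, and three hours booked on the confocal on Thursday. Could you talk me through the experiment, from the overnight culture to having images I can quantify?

I'd induce gently, give a five-minute FM4-64 pulse, and image live cells over a 45-minute chase. Practise immobilizing them before Thursday, as that's the hardest part. Put about 5 µl of concentrated cells under a 22 mm coverslip and wick away liquid until they just stop swimming. If they burst, try a thin pad of 2% low-melting agarose.

On Wednesday, start tagged and untagged cultures in SPP at 30 °C, aiming for about 200,000 cells/ml next morning (they double roughly every three hours). Assuming an MTT1 promoter, induce separate aliquots with 0.1 and 0.5 µg/ml cadmium chloride two to three hours before your slot. Use the lowest dose that gives visible puncta, since excess sorting nexin can distort endosomes.

Just before imaging, wash into 10 mM Tris, pH 7.5, to reduce background. Spin at about 600 g for a minute and remove the supernatant immediately, before they swim out of the pellet. Spend your first 45 minutes setting up and checking bleed-through and autofluorescence with GFP-only, dye-only and unlabelled cells. Use a 60x or 63x objective, a one Airy unit pinhole and roughly 100 nm pixels. Excite GFP at 488 nm and collect 500 to 550 nm, then excite FM4-64 at 561 nm and collect above 650 nm. Switch channels by line to limit movement artefacts, and avoid saturation.

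Label a fresh aliquot with 5 µM dye for five minutes, wash twice, and image at about 5, 15, 30 and 45 minutes. Keep them live, because ordinary FM4-64 fixes poorly. Make a fresh slide each time, since cells left under the coverslip can develop apparent multivesicular phagosomes that collect dye and could pass for endosomes. With GFP hidden, focus through each cell for these large, dye-filled bodies containing smaller vesicles. Keep cells with few or none, and note how many you reject. Take single planes of about ten cells at constant settings, skipping rounded or blebbing ones. You should have time for two runs.

In Fiji, exclude the surface membrane, oral apparatus and food vacuoles, then count the fraction of GFP puncta containing dye. Compare this with one channel shifted by 1 to 2 µm. Overlap well above that baseline, repeated on three days, supports an endosomal location.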